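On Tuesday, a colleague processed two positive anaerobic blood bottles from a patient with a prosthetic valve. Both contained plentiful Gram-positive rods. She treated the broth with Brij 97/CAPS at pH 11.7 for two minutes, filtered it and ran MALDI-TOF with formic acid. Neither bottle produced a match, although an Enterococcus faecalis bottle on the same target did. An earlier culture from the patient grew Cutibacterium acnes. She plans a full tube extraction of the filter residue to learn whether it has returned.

The extraction is unlikely to help. This buffer reportedly lyses C. acnes despite its thick wall, so the material may already have passed through the filter. Neisseria meningitidis is often affected too. Success with Enterococcus does not show that another Gram-positive species tolerates the treatment.

1. Subculture untreated broth anaerobically now and identify the colonies. This is the essential step for the patient, because the blank results do not exclude C. acnes.

2. Establish whether the preparation works for this species here. The evidence is thin and other laboratories have had mixed results. Seed bottles containing blood with a known isolate, using Escherichia coli as a positive control. Confirm that the colonies identify, to rule out the database.

3. Process those bottles by mixing 1 mL of positive broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. Pipette twenty times and leave for two minutes at room temperature. Filter, wash three times and spot in duplicate. Add 0.5 µL of formic acid, dry and add 1 µL of matrix.

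4. If failure recurs, expose equal portions of a blood-free suspension to buffer or saline, filter both and compare spectra. Calculate relative recovery = cells retained after buffer ÷ cells retained after saline. Count under the microscope, because intact cells can identify even when dead.

5. If the buffer portion alone fails, replace the chemistry and do not prolong exposure. Milder lysis and detergent-free differential centrifugation may be quicker than subculture, but both require validation.

6. If failure is only occasional, look for too little biomass on the spot. Haemoglobin peaks near 15, 7.5 and 3.7 kDa point to insufficient washing.

7. Repeat the validation for other important species and track agreement with subculture separately for each. Always retain the plates, since mixed bottles usually give just one direct identification.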